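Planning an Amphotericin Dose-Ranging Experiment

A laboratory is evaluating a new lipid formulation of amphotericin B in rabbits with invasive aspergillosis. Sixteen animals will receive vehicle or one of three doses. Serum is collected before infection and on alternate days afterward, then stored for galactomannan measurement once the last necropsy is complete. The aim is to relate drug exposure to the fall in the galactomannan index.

Read the baseline results before allocating or inoculating any rabbit. Some uninfected rabbits have persistently high indices, which later mimic drug failure. Subtraction cannot reliably recover a masked response, and late exclusion can ruin a group of four.

Assay during acclimatization, before catheter surgery, against a prespecified cutoff, starting from 0.5 and checked in your uninfected animals. Retest positives on fresh serum and replace those that persist. Repeat within a day before inoculation, and await the results before randomizing. Evidence on prevalence is thin, so test one batch before purchasing many reserves.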